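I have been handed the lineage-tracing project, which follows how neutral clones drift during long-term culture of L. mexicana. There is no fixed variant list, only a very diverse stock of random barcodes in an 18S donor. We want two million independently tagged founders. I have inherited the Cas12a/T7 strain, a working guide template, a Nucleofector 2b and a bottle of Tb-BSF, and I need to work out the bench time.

Even with cutting, that buffer would cost me three or four billion cells. Pairing Cas12a with the Lonza Basic Parasite Nucleofector kit should be about 20 times better, tagging one cell in 70–100. That makes this a two-cuvette job. Into each kit cuvette I will put 10⁸ cells in 100 µL of reagent, with 10 µg of linearized donor and 10 µg of crRNA template in another 20 µL, and pulse once on X-001. The rate is one lab's figure, so I will count founders by limiting dilution before they divide.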